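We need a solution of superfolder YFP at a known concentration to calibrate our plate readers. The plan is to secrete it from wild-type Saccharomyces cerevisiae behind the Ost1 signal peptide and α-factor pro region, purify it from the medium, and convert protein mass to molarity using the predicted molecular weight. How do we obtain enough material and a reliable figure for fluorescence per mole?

Secreted protein is only the portion that enters the endoplasmic reticulum, moves on and escapes the vacuole, and it carries whatever leader remains uncut. Since molarity = mass concentration ÷ molecular weight, the leader affects both your supply and your calibration.

For monomeric superfolder GFP, Ost1 alone secures entry. It may deliver the chain during translation, or it may engage the entry channel more effectively. Adding the pro region increases vacuolar loss and lowers secretion in this yeast. It also requires Kex2 and Ste13 cleavage, and leftover leader would make you overestimate molarity.

That makes direct fusion a good candidate, but outcomes vary by lab, even among fluorescent proteins. Therefore:

1. Express YFP behind Ost1 alone, Ost1 plus pro, and the complete α-factor leader in several copy-matched clones.
2. Immunoblot cells and medium for quantity and size.
3. If yield is poor and vacuoles fluoresce, try removing Vps10 domain 1.
4. Confirm the purified product by mass spectrometry.

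Prepare your dilution series from whichever construct supplies the most correctly cleaved YFP.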